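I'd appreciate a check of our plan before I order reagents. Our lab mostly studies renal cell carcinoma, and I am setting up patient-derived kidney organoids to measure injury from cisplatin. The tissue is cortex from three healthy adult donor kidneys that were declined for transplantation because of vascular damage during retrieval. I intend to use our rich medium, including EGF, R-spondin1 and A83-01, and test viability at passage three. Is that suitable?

Yes, it is. That medium causes trouble when the aim is to grow adult renal carcinoma from tissue that also contains normal epithelium. R-spondin1 and A83-01 give the normal cells an advantage, so tumour derivations omit both and preserve EGF, which the cancer usually requires. Such choices rest on matched tumour and normal withdrawal tests, because driver mutations can point the wrong way.

Your tissue comes from healthy donors, and normal epithelium is exactly what you want to expand. With no tumour population to protect, removing those supplements would simply cost you growth. Order all three and use the rich recipe.

Add 10 µM Y-27632 during dissociation and early culture, embed the cells in Matrigel, and expand each donor separately. Confirm renal epithelial identity, for example by staining for PAX8 and cytokeratin. At passage three, plate comparable amounts into replicate wells and apply a cisplatin dilution series prepared from a saline stock. Normalise viability to each donor's vehicle wells, and treat the three donors as your biological replicates.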